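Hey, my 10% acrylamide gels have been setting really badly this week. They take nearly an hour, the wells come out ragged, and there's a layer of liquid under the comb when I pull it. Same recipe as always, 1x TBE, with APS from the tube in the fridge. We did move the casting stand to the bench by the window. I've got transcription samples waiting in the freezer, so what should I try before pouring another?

Make fresh APS first. It decays in solution, even in the fridge, and slow setting, ragged wells and liquid under the comb are just what weak initiation looks like. Dissolve 0.1 g in 1 mL of water, and use 100 µL of that with 10 µL of TEMED per 10 mL of gel mix. If the powder is damp or caked, borrow some from another bottle.

The window could be contributing if that bench is cold or draughty. Cold slows polymerisation and gives oxygen longer to inhibit it around the comb, which is where your gels are failing. Move the stand back, and let the plates and gel mix reach room temperature before adding the catalysts. Use a clean, dry comb that matches the spacers, and insert it without trapping bubbles.

Before pouring, put 1 mL of mix in each of two capped tubes, add 10 µL of old APS to one and fresh APS to the other, then add 1 µL of TEMED to both. A good mix should gel in about 5 to 15 minutes. If only the fresh one does, you have your answer. If both do, blame the bench or the comb fit. If neither does, replace the TEMED, especially if it has yellowed, and then try another bottle of acrylamide. Degassing for ten minutes also helps a stubborn mix, and a borrowed precast TBE gel would get you running today.

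When you pour the real gel, keep the leftover mix in a capped tube to show when it has set, but leave the gel for 45 to 60 minutes before pulling the comb. Flush the wells with running buffer straight away, wearing gloves, since that liquid contains unpolymerised acrylamide. Leave your samples frozen until you have clean, square wells, as a poorly set gel will smear the bands.

Freeze the rest of the new APS in small dated aliquots at −20 °C, where it keeps for months.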